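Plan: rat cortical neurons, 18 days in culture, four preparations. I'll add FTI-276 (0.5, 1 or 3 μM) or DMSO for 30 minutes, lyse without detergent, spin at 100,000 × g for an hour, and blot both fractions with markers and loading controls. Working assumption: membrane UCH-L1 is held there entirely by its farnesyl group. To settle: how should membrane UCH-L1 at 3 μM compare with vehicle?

I'll start with what FTI-276 actually does. It stops farnesyltransferase from modifying new protein, but it does not remove farnesyl groups already attached. Those are held by a stable thioether bond and normally stay until the protein is degraded. The membrane pool can therefore shrink only as old molecules are lost and replaced by unmodified ones.

The familiar displacement experiments work on proteins such as Ras in dividing cell lines, usually treated overnight or longer. They rely on growth and turnover to replace much of the protein during treatment. My 18-day neurons do not divide, and UCH-L1 is an abundant, long-lived protein whose half-life I would roughly put in days. Even with instant, complete inhibition and a half-life of only one day, 30 minutes would remove about 1.4% of the farnesylated pool. To lose even a quarter, I would need a half-life of about 70 minutes, which is implausible here. Cycling on and off membranes would not help, because the molecules would keep their anchors.

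I also wonder whether enough drug gets in, since FTI-276 is the free acid and enters cells less readily than its methyl ester, FTI-277. That could weaken inhibition further, but even perfect entry would not solve the timing problem. My fraction markers and loading controls would look fine either way.

So I expect membrane UCH-L1 at 3 μM to be essentially the same as vehicle, with no dose response, even if farnesylation is entirely responsible for holding it there. That result would say nothing against my assumption. To test it, I would treat for several days with a permeable inhibitor, checking viability and confirming inhibition by the HDJ-2 mobility shift. Alternatively, I could follow newly synthesized UCH-L1 by pulse labeling, or compare expressed wild type with a C220S mutant lacking the proposed farnesylation site.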